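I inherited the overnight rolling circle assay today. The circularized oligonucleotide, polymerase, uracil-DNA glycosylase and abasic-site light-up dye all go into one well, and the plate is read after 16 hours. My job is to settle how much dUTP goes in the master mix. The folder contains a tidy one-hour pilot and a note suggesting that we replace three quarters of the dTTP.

I need the winner at hour 16, and this pilot cannot identify it. Uracil-rich mixes lead for around 100 minutes, but mixes below about 2% dUTP tend to overtake them during long incubations. I will pencil in 1%, then run 0, 0.5, 1, 2, 10 and 100% overnight with dUTP plus dTTP fixed. After subtracting the dUTP-free well, I will choose by the last reading, going lower if 0.5% wins. Those expectations rest on narrow evidence, so my own complete curves will decide.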